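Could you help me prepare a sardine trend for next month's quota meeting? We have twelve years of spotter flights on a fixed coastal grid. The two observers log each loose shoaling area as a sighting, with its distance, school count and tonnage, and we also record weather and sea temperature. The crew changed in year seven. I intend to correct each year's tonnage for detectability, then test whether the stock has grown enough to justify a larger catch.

A quick correction could present a change in logging habits as stock growth. Crews may break up aggregations near the track and combine them farther out. A detection model mistakes that for missed fish, even with size included, and multiplies tonnage by the biomass-weighted mean of 1/p, where p is fitted detection probability. Your two crews could receive different false boosts.

Settle this first. Graph summed schools and summed tonnage across equal distance bands, overall and for each year, and bootstrap transects to expose hidden declines. If the sums remain level while sightings dwindle, use a strip over that range: density equals enclosed tonnage divided by (2 × half-width × distance searched). Verify it with tighter strips. If the sums drop, narrow the strip or model school-level detection.

Next, calibrate observers using independent estimates of the same schools and within-flight counts. Fit log-link models with year, area and conditions: gamma for tonnage per sighting, and Tweedie for counts, offset by log effort and log observer efficiency. Multiply predictions at common conditions, sum with area weights and propagate both uncertainties.

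Present the trend as relative, since it does not establish absolute stock size.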